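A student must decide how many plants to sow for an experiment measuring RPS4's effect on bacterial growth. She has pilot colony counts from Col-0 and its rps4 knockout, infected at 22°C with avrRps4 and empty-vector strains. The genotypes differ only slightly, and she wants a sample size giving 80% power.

Protection is mean log10 empty-vector count minus mean log10 effector count. The genotype difference in protection, D, combines four means, giving variance 4s²/n for between-plant standard deviation s. At 5% significance, each group therefore needs roughly n = 32s²/D² plants.

However, D depends on temperature. At 22°C, backups including Columbia's SNC1 can push it toward zero, making n enormous. At 24°C, the knockout can become fully susceptible while wild type resists. Since laboratories disagree, she should check with a pilot grown and infected at 24°C, then calculate n for that condition.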